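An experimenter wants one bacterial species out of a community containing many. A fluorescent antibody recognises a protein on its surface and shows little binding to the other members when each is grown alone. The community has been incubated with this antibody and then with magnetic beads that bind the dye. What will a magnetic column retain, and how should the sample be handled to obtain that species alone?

Beads follow the antibody, but the magnet pulls whole clumps. If T captured targets each carry an average of k foreign cells, purity is at most T/(T + kT), or 1/(1 + k). Neither specificity nor rinsing lowers k. Because attachment appears to involve proteins, a protease can.

After bead binding, therefore, wash away any serum, which inhibits trypsin, and incubate in 0.25% trypsin-EDTA for 15 minutes at 37 °C. Then load the column. Fluorescence and capture can survive, but evidence across antigens is lacking, so compare recovery and sequenced purity against an undigested portion.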